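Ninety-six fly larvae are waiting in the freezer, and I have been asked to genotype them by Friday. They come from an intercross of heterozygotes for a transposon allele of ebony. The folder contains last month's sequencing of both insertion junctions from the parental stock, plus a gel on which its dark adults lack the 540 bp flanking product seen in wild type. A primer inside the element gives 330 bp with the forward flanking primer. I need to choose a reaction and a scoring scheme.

I will use the ordinary three-primer PCR and score 540 bp alone as wild type, 330 bp alone as homozygous mutant, and both bands as heterozygous.

I would hesitate if the insertion were known only from a database entry. That is the difficulty with e^1, whose annotated exon 2 site can give a wild-type-sized product even in dark homozygotes. Results for that allele vary between laboratories, so each stock needs checking, and e^11, with its deletion of about 500 bp, is the usual way around the problem.

Here the folder already supplies that check. Both junctions were sequenced from the very stock that produced these larvae, and its homozygotes lack the normal band. Each chromosome therefore has its own product, and I have no reason to change alleles or map anything again.

I will include the three known genotypes and a water blank, extracted in the same way as the samples. Provided that the heterozygote shows both bands, I will score the plate, repeat any empty lanes, and expect totals near 24, 48 and 24.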